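Have you noticed how a thorough search can still miss things? The usual programs for finding repeated DNA work through an entire genome, yet can overlook long arrays of adjacent copies, because they are built for scattered elements and short units. The total comes out low without looking wrong.

Similarly, someone can examine every corner of a skin scraping for scabies mites and eggs, and dismiss the severed legs and shell scraps that betray the infestation. In both cases the target is present in a shape that the search doesn't accept.

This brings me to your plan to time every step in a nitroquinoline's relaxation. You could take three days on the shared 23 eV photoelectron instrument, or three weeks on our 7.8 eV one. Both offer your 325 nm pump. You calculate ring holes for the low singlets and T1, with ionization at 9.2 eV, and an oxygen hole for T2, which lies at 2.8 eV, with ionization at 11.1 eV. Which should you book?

Our instrument offers the thorough search, and T2 is the unaccepted shape. Ionization usually leaves the hole unmoved, so T2 calls for 8.3 eV. Three weeks would probably buy you a precise fit with a step missing, and no retraining of your eye would restore it.

Take the three days, because at 7.8 eV you couldn't safely tell a fleeting T2 from a slow, invisible one. Check each state's matching cation first, especially for this triplet without a singlet twin. Run transient absorption in an alkane at 325 nm to guide your delays, then watch binding energies around 8.3 eV.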